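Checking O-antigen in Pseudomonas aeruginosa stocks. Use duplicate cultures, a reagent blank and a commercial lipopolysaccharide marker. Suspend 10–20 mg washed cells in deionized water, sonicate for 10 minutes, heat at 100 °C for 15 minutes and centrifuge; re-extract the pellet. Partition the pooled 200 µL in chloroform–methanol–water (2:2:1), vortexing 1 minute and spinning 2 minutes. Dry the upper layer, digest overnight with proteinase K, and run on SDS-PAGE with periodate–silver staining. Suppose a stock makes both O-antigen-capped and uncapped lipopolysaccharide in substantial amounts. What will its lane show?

Let's follow two molecules, one capped and one uncapped, out of the outer membrane. Sonication and boiling release them as aggregates and quickly stop the cell from remodelling them. Could the heat snip off their sugars? We would need hot acid to cleave the Kdo linkage efficiently, so short boils in water should leave most intact.

Next they meet chloroform, and we might worry that their acyl chains drag them into the discarded layer. Phospholipids and free lipid A can go that way, but even our uncapped molecule carries about ten core sugars and an unusually heavy load of phosphate. It can bury its chains in an aggregate while keeping that charged surface in aqueous methanol. Its capped neighbour is more hydrophilic still. Some may lodge at the interface, but we would need nearly complete loss to erase a band, since 10–20 mg of cells holds roughly tens to hundreds of micrograms and silver detects less than one.

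Both then survive drying and the night with proteinase K, which removes proteins. SDS disperses them, and periodate oxidizes their sugars for staining.

So we should see both forms: a strong, fast-running lipid A–core band near the bottom, and a ladder or clustered smear of O-antigen-capped molecules above it. The blank should be clear, and relative darkness will only roughly reflect abundance.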